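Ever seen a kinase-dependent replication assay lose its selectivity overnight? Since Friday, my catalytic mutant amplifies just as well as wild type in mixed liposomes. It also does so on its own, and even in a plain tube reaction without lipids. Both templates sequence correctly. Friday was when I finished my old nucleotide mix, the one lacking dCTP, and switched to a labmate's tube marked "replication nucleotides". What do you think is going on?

Your labmate's tube almost certainly contains all four dNTPs. Your selection depends on the kinase being needed to make dCTP, so supplying it lets the mutant replicate as well as wild type. The timing fits, and the mutant amplifying alone without lipids rules out sharing between liposomes as the explanation. Ask your labmate what went into the tube.

Make a fresh mix from individual dATP, dGTP and dTTP stocks at your previous concentrations, and add your usual dCTP precursor. Check whether that precursor was part of the old mix, because leaving it out would make wild type fail too. Then run wild type and mutant separately in plain tubes with the fresh mix, the fresh mix plus dCTP at the same concentration as the other dNTPs, and the borrowed mix. Measure fold amplification by qPCR against time zero. You should see selectivity return with the fresh mix, while both templates amplify in the other two.

If the mutant still amplifies with the fresh mix, repeat without the precursor. Amplification that needs precursor points to contaminating kinase activity, so check any enzyme or expression kit lot opened around Friday. Amplification without it suggests that another reagent is supplying dCTP or something readily converted to it, and swapping stocks one at a time should find the source.

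Treat any rounds run since Friday as unselected for kinase activity. They may also have enriched short, fast-replicating templates, so restart from the last pool saved before the switch. If you have none, check the current pool's length on a gel and reselect, since active variants probably remain. Once the new mix passes, freeze single-use aliquots labelled with the full composition.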